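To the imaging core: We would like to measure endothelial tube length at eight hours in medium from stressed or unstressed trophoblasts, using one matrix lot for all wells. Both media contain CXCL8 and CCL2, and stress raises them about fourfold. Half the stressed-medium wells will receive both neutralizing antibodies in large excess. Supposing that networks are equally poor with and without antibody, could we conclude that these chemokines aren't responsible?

Matrix variation is the familiar concern in tube assays, and your single lot takes care of it. What catches our attention is that you would test a rise in something by eliminating it. A process that is supported by ordinary amounts and impaired by large ones can fail at both extremes, so identical results needn't mean that the factor does nothing.

Your untreated stressed wells could have too much chemokine and your antibody wells too little. You would then reject a real cause. This probably happens in trophoblast scratch assays, where migration appears to need baseline CXCL8 and CCL2, and heavy neutralization can hide a rescue. For your endothelial cells it is only a suspicion, and a dose that suits migration may not suit tubes.

Please book enough wells to look for a dose that removes just the excess. Start with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, extending to your planned dose, and test each antibody alone and the pair in the tube assay itself. Run the series in both media, with isotype matched for total IgG. If over-neutralization is the problem, networks should recover at an intermediate dose and deteriorate above it, while high doses also impair the unstressed wells and isotype does nothing. If full blockade leaves unstressed networks intact, your original design is reasonable. Otherwise, use the lowest dose that restores tube length without harming them.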